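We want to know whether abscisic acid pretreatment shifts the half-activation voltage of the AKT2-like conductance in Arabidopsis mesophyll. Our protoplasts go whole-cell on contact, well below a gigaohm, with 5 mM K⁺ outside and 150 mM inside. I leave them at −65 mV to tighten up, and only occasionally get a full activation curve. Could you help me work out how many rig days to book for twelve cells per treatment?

Change the hold before budgeting from that yield. Without a prior gigaseal, waiting at negative voltages often makes inward current build until the protoplast fails. Approach at a 0 mV command and stay there until the current declines and steadies, normally inside ten minutes. Check resistance and access with small steps, and spend 20–30 seconds at zero between sweeps. Channels remain open, so skip leak subtraction. The improvement has never been quantified, so run a few pilot days with both treatments, then divide 24 by your daily count of usable cells.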